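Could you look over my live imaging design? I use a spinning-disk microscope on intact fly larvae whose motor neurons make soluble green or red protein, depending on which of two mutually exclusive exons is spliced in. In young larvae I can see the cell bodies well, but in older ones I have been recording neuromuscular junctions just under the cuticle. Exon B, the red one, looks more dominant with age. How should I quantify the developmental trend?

Ordinarily you would plot red/green against age, but your imaging site changes too, and terminals can favor the dominant exon more than cell bodies do. Record junctions at every age. Add a reporter with reversed colors, and take the geometric mean of the two constructs' B/A intensity ratios to cancel detection bias. Since this shift is known from just one gene, check yours by imaging both sites at one age. If terminal B/A moves the same way with both constructs, the shift follows the exon. If it reverses, suspect the fluorophores.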